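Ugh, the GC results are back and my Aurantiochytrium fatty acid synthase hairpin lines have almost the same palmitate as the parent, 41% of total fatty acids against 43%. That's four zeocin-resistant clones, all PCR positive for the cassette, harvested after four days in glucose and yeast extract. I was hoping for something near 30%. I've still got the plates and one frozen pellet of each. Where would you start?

I'd start with RT-qPCR for fatty acid synthase on the frozen pellets, because my bet is that the hairpin isn't silencing much. A positive PCR only shows that the DNA is there, and 41% against 43% is within ordinary flask variation. Split the pellets while frozen, use primers outside the hairpin region, and include a matched parent and no-RT controls. By day four, transcript may be low in everything and silencing may have weakened, so also restart cultures from the plates and sample at 24 and 48 hours for RNA and GC.

If transcript is unchanged throughout, check that the promoter and both arms are intact, since inverted repeats rearrange easily. If they are, screen another 15 to 20 clones, as expression varies with insertion site, or try a second target region.

If it's down by 70% or more, look at your GC data as mg per gram of biomass. Palmitate and total lipid can fall together and leave the percentage nearly flat. If neither moved, the remaining enzyme is probably sufficient.

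A drop mainly in the early samples would suggest silencing fades. In the related Schizochytrium this can happen even with a steady promoter, possibly because it lacks an RNA-dependent RNA polymerase (RdRP) to amplify silencing. If your promoter stays active late and your strain also lacks an RdRP, try adding the fission yeast one and recheck on day four.

If silencing stays weak or insufficient, I'd swap the synthase's native promoter for a weaker one by homologous recombination, supplementing the selection plates with palmitate so that strongly affected clones survive.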